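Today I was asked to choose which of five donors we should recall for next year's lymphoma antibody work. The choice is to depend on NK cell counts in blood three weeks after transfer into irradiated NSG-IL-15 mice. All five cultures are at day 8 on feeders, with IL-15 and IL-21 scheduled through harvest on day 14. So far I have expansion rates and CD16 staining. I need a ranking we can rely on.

My ranking needs mice that reach week three. Fully activated cells from some donors can cause severe weight loss within 48 hours, so I might reject a useful donor because of our feeding schedule. Rinsing at harvest would leave that activation in place.

I will wash all five cultures on day 12 and give them two days in cytokine-free RPMI with 10% serum. The hosts' IL-15 should maintain them afterward. Reliability across donors is unproven, so I will pilot each, checking weight and plasma human IFN-γ, before comparing persistence.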